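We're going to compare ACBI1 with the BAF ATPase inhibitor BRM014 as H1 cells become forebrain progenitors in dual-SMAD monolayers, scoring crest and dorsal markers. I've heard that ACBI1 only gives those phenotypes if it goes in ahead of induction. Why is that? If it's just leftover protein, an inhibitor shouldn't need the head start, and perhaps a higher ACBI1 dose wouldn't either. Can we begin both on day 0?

The reason is unresolved. What is known is that ACBI1 from day −1 produces crest and raises PAX3 and MSX1, while a day 0 start does neither despite rapid BRG1 removal. Leftover BRG1 might act briefly, chromatin might change more slowly than the protein disappears, or the extra day might prime the cells.

Work out what each would mean for your data. Under the first, faster inactivation might rescue a day 0 start. Under the other two, even instant inactivation could come too late. Your shortcut thus depends on one unproven explanation. Each measured response reflects both a compound and its schedule, so two flat day 0 results could not tell you how the compounds compare. Start both on day −1.

1. Give 0.5 µM ACBI1, your working concentration of BRM014, or vehicle in TeSR-E8 for 24 hours.

2. On day 0, save RNA and lysate. Seed 200,000 single cells/cm² on Matrigel in STEMdiff Neural Induction Medium with SMADi, 10 µM Y-27632 and the same compound.

3. To learn whether the inhibitor needs the lead time, also start some vehicle-pretreated cells on BRM014 at seeding.

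4. Replace induction medium, SMADi and compound daily until day 9.

5. On day 6, count NGFR-positive, SOX2/PAX6 double-negative cells in parallel wells. ACBI1 should yield around a tenth of the culture. On day 9, run PAX3 and MSX1 qPCR.

6. Look for priming in the day 0 RNA with ZIC1, SOX21 and FEZF1, since unchanged OCT4 and NANOG cannot rule it out.

If the two inhibitor starts give equal responses, you can omit its pretreatment for that readout in later work. For the comparison between compounds, use the day −1 arms, each measured against vehicle.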